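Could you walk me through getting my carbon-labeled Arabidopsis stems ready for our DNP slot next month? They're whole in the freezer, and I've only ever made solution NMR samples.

You'll chop the stems, wet them with radical solution and pack the damp solid into a rotor. Ask the facility now about rotors and radical, since they may supply both. For a 3.2 mm sapphire rotor, allow 30–50 mg of stems.

Make about 100 µL of 10 mM AMUPol in d8-glycerol, D2O and H2O at 60:30:10 by volume. Cut the stems on a chilled surface with a razor blade to well under a millimeter. If you're studying cell walls, rinse them several times in cold water, finishing with D2O, to remove sugars and the ascorbate that destroys the radical. Skip this if metabolites matter.

Blot the pieces, add about 50 µL of radical solution, and grind gently in a small chilled mortar for 10–15 minutes so it penetrates the walls. Pack in small, even portions for stable spinning, record the mass, and cap. Practice with unlabeled stems first, as sapphire cracks easily. Pack on the day if possible, or store at −80 °C and ship on dry ice.

At the instrument, compare spectra with microwaves on and off. An enhancement of 20 or more is useful. Below about 10, grind a spare portion more finely with fresh solution, so bring extra of both. If you need the lignin signals, check their enhancement separately, since it can differ from that of the carbohydrates.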